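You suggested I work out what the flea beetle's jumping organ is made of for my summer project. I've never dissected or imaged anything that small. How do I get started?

Start by practising on the largest flea beetles you can find, using a dissecting microscope. The organ, called the metafemoral spring, is a tiny curled structure inside the swollen hind femur, and your first goal is just to see it in place. Collect 20 or 30 beetles from radish, rocket or cabbage leaves and freeze them overnight. Expect to ruin the first several.

For an easy first look, soak a hind leg in 10% potassium hydroxide overnight at room temperature, rinse it in water and view it in glycerol. This dissolves the muscle and leaves the spring, though dark legs may need longer. Wear gloves and goggles, and have someone show you how to handle the solution. It also strips protein, so use these legs only for learning the anatomy.

Next, dissect an untreated leg in a drop of saline on a wax or silicone dish. Use fine forceps and a minuten pin glued into a matchstick, and rest your wrists on the bench. Hold the femur at its base, split it along one edge and tease away the muscle. Leave the tibia attached as a handle, because a loose spring is easily lost.

Mount the spring in glycerol, with tape spacers under the coverslip, and photograph it in brightfield and with a fluorescence microscope's DAPI filter. Strong blue suggests the rubbery protein resilin, while amber or brown in brightfield suggests hardened cuticle. Other cuticle can glow blue too, so compare it with a piece of femur wall at the same exposure. Survival in potassium hydroxide points to a chitin framework, which Calcofluor White staining can support. Use a separate spring for that, as the dye also glows blue.

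Allow a week or two for practice, then aim for five good specimens. Book confocal training now if you can, since it will help you map different materials within the spring. Its 405 nm laser can make both resilin and chitinous cuticle look blue. If you can't separate them, try staining with Acridine Orange (excite at 488 nm, collect 520 to 580 nm). It marks resilin in froghoppers and planthoppers but isn't specific, so in beetles check it against DAPI filter photographs taken before staining. If dissection keeps failing, image a femur with just one wall removed.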